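The protein coating an alga's oil droplets can be abundant in a crude droplet preparation, yet hardly more concentrated there than in control fractions, possibly because some is shed into them. A rule demanding enrichment therefore rejects a true droplet protein. Whenever one trait is compulsory, real cases without it vanish before anyone examines them.

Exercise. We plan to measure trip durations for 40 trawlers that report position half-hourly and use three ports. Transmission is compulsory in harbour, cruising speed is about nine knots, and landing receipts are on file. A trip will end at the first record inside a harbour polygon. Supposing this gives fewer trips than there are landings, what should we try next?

Solution. A single trait, a record inside the polygon, decides whether an event exists. Real events lacking that trait will go uncounted. Here the port call corresponds to the droplet protein, and the harbour record to its enrichment. Unlike a discarded protein, however, a missed call corrupts its neighbours, fusing two trips into one that can seem over twice as long. We must therefore rebuild the boundary, since flagging the gap resolves nothing.

Units fall silent despite the regulations, and roughly one trip in eight can lack an in-port record at one end. For each gap, calculate spare time = gap − (d1 + d2)/v, where d1 and d2 are the distances to port before and after it, and v is transit speed. Split where the vessel vanishes inbound, returns outbound and has time for a stop. Tune thresholds for each port on known trips, corroborate with receipts, and time arrival and departure from the travel time to the dock.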